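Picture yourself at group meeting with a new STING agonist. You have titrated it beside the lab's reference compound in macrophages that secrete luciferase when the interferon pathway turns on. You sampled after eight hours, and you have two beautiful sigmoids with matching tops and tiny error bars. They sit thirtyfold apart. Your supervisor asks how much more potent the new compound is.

All you can say is, "Thirtyfold at eight hours, and possibly something very different tomorrow morning." That luciferase has been piling up since you dosed. An agonist that starts quickly looks good early, while a slow starter's curve may go on sliding left. The gap can move by an order of magnitude or more, and your error bars give no warning.

So you repeat the whole titration at eight and twenty-four hours, with enough extra dilutions to catch a two-log slide. Divide the reference EC50 by the new compound's EC50 at each time. Across independent experiments, ask whether the logarithm of that ratio changes. If it does, sample further times to see whether it settles, and quote every ratio with its hour. None of them is the true one.

Then look upstream. Blot for STING phosphorylation over the first few hours, giving each compound its own EC80 from a stated time, because equal concentrations would be unequal stimuli. A later peak shows you a delay, though it cannot tell you the cause.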